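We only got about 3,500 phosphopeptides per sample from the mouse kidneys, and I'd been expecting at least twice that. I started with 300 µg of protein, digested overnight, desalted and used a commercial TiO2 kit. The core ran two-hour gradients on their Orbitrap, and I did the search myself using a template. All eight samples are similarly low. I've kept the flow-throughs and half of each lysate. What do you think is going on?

My best bet is the enrichment, but check the search first because it costs no sample. Look at what fraction of your identified peptides are phosphorylated, which should be above about 80%.

If it's much lower, ordinary peptides are competing for the TiO2. Dry the digest fully, dissolve it in the kit's binding buffer, confirm the pH is below 3, and check the bead-to-peptide ratio.

If it's high but the signal is weak, suspect losses. Measure peptide recovery after desalting, acidify or dry the basic eluate promptly, and avoid extra C18 cleanup, which loses hydrophilic phosphopeptides. Kidney is also rich in phosphatases, so slow freezing or lysis without inhibitors could be responsible, and that would require fresh tissue, snap frozen and lysed in hot SDS or guanidine.

If the signal is strong but few spectra are identified, suspect the template. Re-search one file with mouse sequences, variable phospho on STY, three modifications per peptide, two missed cleavages and the correct alkylation. Use about 20 ppm fragment tolerance for Orbitrap MS2 or 0.5 Da for ion trap, and check that your count precedes localisation filtering.

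Before using the remaining lysate, dry two flow-throughs and re-enrich them with Fe-NTA, alongside a control digest from the core. If they yield plenty, switch all eight to Fe-NTA.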